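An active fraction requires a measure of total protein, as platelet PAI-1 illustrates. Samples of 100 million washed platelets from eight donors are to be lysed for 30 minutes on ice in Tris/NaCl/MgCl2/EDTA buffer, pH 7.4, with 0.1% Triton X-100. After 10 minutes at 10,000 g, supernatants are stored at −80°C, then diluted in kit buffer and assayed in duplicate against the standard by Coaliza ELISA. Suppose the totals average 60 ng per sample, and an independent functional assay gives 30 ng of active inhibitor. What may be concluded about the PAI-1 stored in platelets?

PAI-1 must pass from the alpha granules into the lysate, survive clarification and storage, and be recognised by the ELISA. Triton at 0.1% should open the granules and release most of this soluble protein. Some may remain in the pellet, but reducing the true active fraction to even 25% would require half of all the antigen to be missed, which is unlikely. The measured 0.6 ng per million platelets is also a plausible content.

Detergent could alter antibody binding relative to the standard. However, dilution in kit buffer lowers an already mild concentration to levels that sandwich ELISAs generally tolerate, so a bias approaching twofold is improbable. Agreement between serial dilutions would confirm this.

Active PAI-1 can also become latent or otherwise lose inhibitory activity during handling, and Triton can promote such loss. These forms remain antigen, so the total is largely unaffected. Any comparable loss during preparation for the functional assay would make the active fraction an underestimate.

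The result supports the conclusion that about half of the PAI-1 stored in platelets is active, at 30 ng out of 60 ng per 100 million platelets. The fraction within intact granules could be somewhat higher, so the other half need not all have been stored in an inactive form.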